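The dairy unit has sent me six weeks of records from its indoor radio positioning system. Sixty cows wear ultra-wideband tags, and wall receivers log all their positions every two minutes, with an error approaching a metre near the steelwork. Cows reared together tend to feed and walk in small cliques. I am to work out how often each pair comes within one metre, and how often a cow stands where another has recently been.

Cows can pass each other in seconds, so I want to predict positions between readings. But my contact distance is about the size of the tag error, just as it often is with GPS collars. Smoothing each cow alone could move two feeding partners out of range and leave them there for a whole interval, because consecutive predictions are highly correlated. I could discover passing encounters while losing a greater number of contacts within cliques.

First, I will fit each cow a continuous-time movement model and predict on a shared five-second grid, comparing the displacements from the readings with my one-metre limit.

Second, I will score position pairs as w = f(distance) × g(lag), where f is one inside a metre and zero outside. Direct contact takes only simultaneous positions. For shared floor space I will use g = exp(−lag/T), keeping the two directions distinct. I must ask which deposit matters, since T is its mean persistence.

Third, I will reduce the predictions to two-minute bins, with any close moment making one direct contact, and calculate daily rates. Otherwise, having 24 times as many steps would look like a discovery.

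Fourth comes the check that matters most, because even that lenient binning can lose contacts. I will put every pair's raw rate next to its predicted rate and count the pairs that are added, dropped, raised and lowered, inside and across cliques. I will also pull out the modelled spacing whenever the tags recorded contact. A barn-wide total could conceal opposite changes.

Fifth, I will use the modelled paths to say which unfamiliar cows meet and where. Partners whose contacts were erased will have their raw rates shown as well. Fitting companions jointly is worth considering, though I have no evidence that it solves this.

Last, I will repeat at 0.5 and 1.5 m and with different fits. I do not know how accurate this is indoors, so I will request a day of rapid logging that includes cliques moving together, thin it to two minutes, and measure missed and spurious contacts.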